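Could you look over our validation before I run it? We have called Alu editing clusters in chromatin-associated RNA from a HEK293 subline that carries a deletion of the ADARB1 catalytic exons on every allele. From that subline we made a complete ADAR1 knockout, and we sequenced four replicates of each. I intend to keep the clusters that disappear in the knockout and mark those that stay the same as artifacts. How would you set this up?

A hasty review would send you off to build another control, which would waste months. An ADAR1 knockout misleads when ADAR2 remains to edit intronic repeats. ADARB1 encodes ADAR2, however, and your starting cells already lack its catalytic region. Your knockout therefore has neither enzyme, and your comparison is sound.

Pool the parental replicates, join regions of matching mismatch type within 100 nucleotides, and start with clusters of five or more sites. Carry C-to-T and G-to-A along to gauge noise. Measure G/(A+G) at the same reference adenosines in both lines, setting aside regions with too few reads.

Keep clusters whose value falls by 85% or more. Mark essentially stable ones as artifacts, just as you proposed, and list partial reductions as ambiguous. The accepted editing can be assigned to ADAR1 in this background.

Experience with residual editing differs from lab to lab, so confirm your baseline by running discovery on the knockout reads alone. Editing-type clusters should be about as scarce as the noise controls. This needs no new sequencing.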